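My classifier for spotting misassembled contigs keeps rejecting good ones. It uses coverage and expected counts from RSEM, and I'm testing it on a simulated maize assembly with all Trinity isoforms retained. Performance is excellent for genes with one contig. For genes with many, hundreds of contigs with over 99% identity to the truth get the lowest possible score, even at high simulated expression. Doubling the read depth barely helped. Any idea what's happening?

Most likely, RSEM is giving the shared reads to a sibling isoform. When contigs are nearly identical, or one is contained in another, its EM algorithm can drive one's expected count to zero although it is correctly assembled. Coverage from RSEM's weighted alignments inherits that zero, and extra depth adds little distinguishing evidence.

To confirm, check the rejected contigs in isoforms.results. Expect IsoPct near zero beside a well expressed sibling. Then rerun twenty with their siblings removed, and their counts should recover.

I would fix it in this order:

1. Compute coverage from all alignments, using Bowtie2 with -a or -k 200, so each contig gets credit for every compatible read. Make sure your depth tool includes secondary alignments.
2. Add gene-level counts, sibling number and fraction of unique sequence, so the classifier can recognize an uninformative zero.
3. Add direct evidence of misassembly, such as gaps in spanning pairs and clusters of soft clips from local alignment.
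4. Retrain, splitting training and test sets by gene to prevent leakage.

Also check your labels, since 99% identity can describe a fragment or half a chimera. Require about 95% of the contig to align continuously to one true transcript. These labels ignore redundancy, so compare the old and new classifiers both with and without the contigs that either gives its lowest score. That shows whether grading of the rest has improved too.

If you don't need isoform resolution, cluster with CD-HIT-EST at 0.98, requantify and classify the representatives.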